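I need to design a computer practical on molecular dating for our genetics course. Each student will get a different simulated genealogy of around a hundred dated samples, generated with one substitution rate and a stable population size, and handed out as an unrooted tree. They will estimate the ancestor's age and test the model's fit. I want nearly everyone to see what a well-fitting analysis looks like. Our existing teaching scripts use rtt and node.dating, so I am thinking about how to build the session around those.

Handing out unrooted trees means that rtt will choose every student's root by regression. These are the very conditions in which that pipeline fails diagnostics roughly 20-40% of the time, because it misplaces the root. In a class of thirty, I could have six to twelve students rejecting the clock that generated their data.

Switching to TreeTime would leave the same problem, and telling them the true rate would not cure it. Giving them the true root would, but I want them to work without it.

I will therefore rewrite the script around BactDating, although treedater or LSD would also do, and let it handle both rooting and dating. I can then expect about 5% or fewer to fail by chance. Everyone will run posterior predictive and residual checks in DiagnoDating, with residuals taken from posterior trees to avoid false rejections of point estimates.

The old script can become the closing exercise. Students will run node.dating with the rtt root, repeat it with the true root and unchanged settings, and compare the diagnostics and the ancestor's age.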